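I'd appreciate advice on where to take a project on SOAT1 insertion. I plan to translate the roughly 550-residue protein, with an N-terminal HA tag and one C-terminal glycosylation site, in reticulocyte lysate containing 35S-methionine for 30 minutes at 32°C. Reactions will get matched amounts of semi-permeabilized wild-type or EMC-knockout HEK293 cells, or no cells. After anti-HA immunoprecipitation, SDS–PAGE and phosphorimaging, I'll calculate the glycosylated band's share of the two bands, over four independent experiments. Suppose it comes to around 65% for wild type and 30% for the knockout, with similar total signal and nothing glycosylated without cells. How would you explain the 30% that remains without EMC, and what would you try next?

The obvious reading is that EMC promotes insertion of SOAT1's C-terminal region but is not essential for it. Glycosylation reports that the site reached the ER lumen, so the knockout achieves that topology a little under half as often as wild type. The remainder could insert unassisted, through Sec61, or through another insertase such as GET or GEL.

That reading would fail if the upper band were unrelated to ER entry, or if the knockout simply made less protein. The absence of that band without cells and the similar total signals argue against both. Knockout membranes might also target or glycosylate proteins poorly in general. That would exaggerate EMC's specific contribution, but it would not create the remaining 30%. Residual EMC activity could, so check the other subunits by immunoblot, since some single-subunit knockouts leave a partial complex.

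I would next run an EMC-independent glycoprotein alongside SOAT1 and rescue the knockout with the missing subunit. Then stop translation and follow glycosylation over time. A knockout that catches up suggests a slower alternative route, whereas a low plateau suggests that many chains become trapped in the wrong topology. Depleting candidate insertases in the knockout could identify that route. Sec61 inhibition would be harder to interpret because earlier transmembrane segments may need it too.

With a true loss of EMC function, the straightforward explanation holds: the 30% represents real, less efficient, EMC-independent insertion.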